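A fly geneticist ordering a salivary gland driver would naturally assume that it acts only in salivary glands. Yet several such lines, coupled to a cell-death gene, kill all the larvae, although larvae can survive without the glands. The drivers are probably destroying something vital as well.

A zebrafish researcher might similarly take every cell carrying the red mpeg1 reporter for a macrophage. At tail wounds, some are neutrophils, which a second reporter reveals. Both researchers are relying on a label beyond the circumstances in which it was shown to be exclusive.

Consider a booking on our cytometers.

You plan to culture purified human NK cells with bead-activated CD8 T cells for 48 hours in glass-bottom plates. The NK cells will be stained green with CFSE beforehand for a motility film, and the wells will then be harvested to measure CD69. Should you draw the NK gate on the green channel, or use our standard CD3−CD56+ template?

The template lets one marker decide what is removed, under conditions for which it wasn't designed, so any other cell displaying that marker is removed too. CD3 stands where the driver and the red reporter stood, and NK cells could be the unsuspected second population. The fish count comes out too high, but yours would come out too low, probably missing the most stimulated cells.

With activated CD4 T cells, roughly 6–40% of NK cells can acquire CD3, and many stain dimly for CD4. That evidence is from few donors, and with CD8 partners CD3 transfer is something to suspect and measure. We recommend the green gate. Check NK purity, label with 5 µM CFSE for 10–15 minutes, and quench and wash before mixing. Keep antibodies out of FITC, harvest with EDTA, and select live CFSE-positive singlets. Confirm CD56, retain CD3-positive events, and report for each donor the fraction that our template would have excluded.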